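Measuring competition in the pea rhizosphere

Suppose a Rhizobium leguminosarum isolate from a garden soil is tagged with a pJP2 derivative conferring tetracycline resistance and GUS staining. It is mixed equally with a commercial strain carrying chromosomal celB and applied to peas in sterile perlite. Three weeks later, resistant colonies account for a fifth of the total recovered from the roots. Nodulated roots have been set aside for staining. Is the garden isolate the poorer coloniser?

The counts cannot yet tell us. A sizeable minority of wild isolates readily lose such plasmids, despite their RK2 par genes. If a fraction r retains the marker and the rival is counted by subtraction, equal competitors give an index of r/(2−r).

Measure retention first. Grow the isolate alone for about 20 generations without antibiotic, and separately on peas for three weeks. Plate both nonselectively and patch at least 100 colonies from each onto tetracycline. Use the plant value as r. Near 100%, no correction is needed.

If loss occurs, identify the mixture's sensitive colonies by genomic fingerprinting or strain-specific PCR. As a rougher substitute, divide the resistant count by r before subtracting. The index is [p/(1−p)]/[p₀/(1−p₀)], with p and p₀ the corrected final and initial shares. Severe loss calls for repeating with a chromosomal marker validated against the parent.

Finally, stain nodules for both markers. Unstained nodules can be assigned to the isolate only because its rival is stably marked and other rhizobia are absent. High occupancy alongside low counts suggests loss, although nodulation and colonisation can truly differ.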